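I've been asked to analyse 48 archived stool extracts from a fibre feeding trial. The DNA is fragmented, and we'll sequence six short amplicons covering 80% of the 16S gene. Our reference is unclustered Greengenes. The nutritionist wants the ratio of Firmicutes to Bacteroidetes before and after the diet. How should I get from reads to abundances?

I'll be matching incomplete sequences to a reference full of close relatives. Records that differ only where nobody has looked can't be separated, and one such relative spoils an exact identification. That is why a panel like this pins down only about 40% of Greengenes entries, up from roughly 20% with V4.

So many of my hits will be ties. To do harm, though, a tie must move reads between the categories I report, and mine are phyla. Sequences identical over four fifths of the gene won't be a Firmicute and a Bacteroidete. However the abundance is divided within a tie, it adds to the same total.

I'll proceed normally: assign reads to regions by primer, fit one abundance vector to all six by maximum likelihood, sum by phylum, and take the ratio.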